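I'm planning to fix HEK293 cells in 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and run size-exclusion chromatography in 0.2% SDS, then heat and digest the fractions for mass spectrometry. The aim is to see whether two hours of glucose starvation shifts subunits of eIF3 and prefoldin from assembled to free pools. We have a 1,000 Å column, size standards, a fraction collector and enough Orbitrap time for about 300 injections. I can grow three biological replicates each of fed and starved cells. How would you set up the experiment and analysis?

Six samples at 40 fractions each take 240 injections, so you can afford full profiles without pooling replicates. The column also looks suitable. In SDS, free prefoldin subunits should have radii around 3 to 4 nm, against perhaps 6 to 8 nm for the crosslinked hexamer, and 100 nm pores should admit even the 800 kDa eIF3. Its largest subunits, unfolded, may run close to partial assemblies, so the smaller ones will be clearer reporters.

Crosslink reversal should be modest during a short extraction at 37 °C. The extent of fixation is less predictable. Six percent formaldehyde is 2 M, well above the roughly 0.1 M lysine inside cells, but only some adducts become bridges. Unbridged subunits will look free, while extensively linked material will be lost on clarification. Incomplete capture is tolerable if similar in both conditions, although it makes your free fraction an apparent one.

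Unequal recovery is the more serious risk. Ribosomes are 25 to 30 nm across, and polysomes approach or exceed the pore size, so eIF3 fixed to them may reach the void or the pellet. Starvation tends to dismantle polysomes and may form granules. If 20 of 100 copies are free and recovery of the remainder falls from 80% to 40%, the apparent free share rises from 24% to 38% with no disassembly. I cannot predict the direction, but that is as large as a plausible biological effect.

Keep your chemistry, process fed and starved cultures in pairs, and collect 40 fractions from the void through the smallest monomers for data-independent acquisition. Add a fully heat-reversed aliquot of each lysate from before and after clarification, costing 12 injections, to measure each subunit's recovery. Define assembled and free windows from co-elution and the standards, integrate the void separately, and compare log free-to-assembled ratios across the three pairs. Call a shift when several subunits agree and the free signal also rises relative to that subunit's total before clarification.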